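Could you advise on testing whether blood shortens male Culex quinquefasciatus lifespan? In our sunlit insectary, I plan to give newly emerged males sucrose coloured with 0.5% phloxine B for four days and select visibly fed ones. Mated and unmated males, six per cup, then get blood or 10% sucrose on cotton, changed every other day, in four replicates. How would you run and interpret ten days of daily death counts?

The marking step needs a close look. Dye marking assumes that the colour is inert, which suits ordinary food dyes, or phloxine B in an opaque animal or in darkness. However, phloxine B generates singlet oxygen under visible light and acts as a light-activated insecticide. A male mosquito is translucent enough for you to see the dye in his gut, so daylight reaches it too, and window glass passes the green light that it absorbs.

This is unlikely to be a small effect. A 0.5% solution is roughly 6 mM, in the range used for insecticidal baits, and you would feed it for four days before selecting the most visibly dosed males. I would expect heavy mortality before the comparison starts, with injured survivors. Dyeing both arms would not cancel this, because high control mortality could hide a blood effect, and the diets may differ in how well males clear the dye and recover.

The other problem is that replacing sucrose with blood also removes their main fuel. Blood contains roughly 0.1% sugar, a hundredth of your control concentration, and sugar-starved males die within days. Early deaths on blood alone would therefore not establish toxicity.

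As written, the experiment would probably be dominated by dye phototoxicity. Omit the dye or use Brilliant Blue FCF, checked against undyed males under your lighting. For each mating status, run sucrose, blood, water alone and blood supplemented to 10% sucrose, confirming feeding and replacing all pads daily, since blood dries and spoils. Record deaths from emergence, then analyse the ten treatment days with Kaplan-Meier curves and a survival model containing diet, mating and their interaction, accounting for cup and censoring survivors. Earlier death on sweetened blood than on sucrose, or on blood than on water, would support harm from blood. If blood resembles water and added sugar restores survival, starvation is the likelier explanation.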